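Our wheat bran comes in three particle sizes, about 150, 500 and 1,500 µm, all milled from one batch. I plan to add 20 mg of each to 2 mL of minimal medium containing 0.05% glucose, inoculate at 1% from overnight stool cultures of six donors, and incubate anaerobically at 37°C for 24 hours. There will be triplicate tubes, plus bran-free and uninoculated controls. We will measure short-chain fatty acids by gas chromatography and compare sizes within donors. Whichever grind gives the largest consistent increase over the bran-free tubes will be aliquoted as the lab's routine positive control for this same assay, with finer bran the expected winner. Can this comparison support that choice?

Let's see what else changes when the grind changes. Even from one batch, the fine material could be richer in starch if it was separated by sieving, and milling breaks cells open. So a win for fine bran needn't come from surface area. That would matter if you were explaining the effect, but you're choosing a material that reliably gives a signal, and you'll aliquot the very material you tested.

Could the background hide that signal? Glucose at 0.05% is about 2.8 mM, which should yield only a few millimolar of acids. The bran is at 10 g/L, so fermenting even a quarter of it should give something like 15 to 25 mM. Carryover from the inoculum is diluted a hundredfold, and the bran-free tubes account for both. Acids released by the bran itself, or made by its resident microbes alone, would show up in the uninoculated tubes.

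Now, do we measure the grinds equally well? Coarse flakes hold more liquid, but at roughly 5 mL per gram that's only 0.1 mL of your 2 mL. These small acids also diffuse through that water, so the sampled concentration should barely shift. I also wonder whether 20 mg of coarse bran is a repeatable portion. At a few tenths of a milligram per flake, it's dozens of flakes, and any remaining unevenness counts against that grind in the triplicates, as it should for a routine control.

Then there's the endpoint. By 24 hours, the accessible carbohydrate might be gone, or falling pH might cap production, making the grinds look alike. And overnight culture may have thinned out the fibre degraders. Both would limit what you could say about the colon, but the control is for this same medium, inoculum preparation and incubation time, so these are the conditions it has to work in. If the grinds tie with a clear signal, any of them will do. Comparing within six donors also keeps one vigorous culture from picking the winner.

None of this undermines the choice you want to make. Go ahead as planned, and take whichever grind gives the largest consistent increase, whether or not it's the finest.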